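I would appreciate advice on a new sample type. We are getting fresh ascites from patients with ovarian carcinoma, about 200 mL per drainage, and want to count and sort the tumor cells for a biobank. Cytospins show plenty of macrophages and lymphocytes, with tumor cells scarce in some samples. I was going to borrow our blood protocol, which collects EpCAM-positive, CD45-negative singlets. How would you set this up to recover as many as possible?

I would stop requiring CD45 negativity. In blood, some carcinoma cells carry CD45, and uptake of leukocyte vesicles is one route. Your cells also sit among leukocytes, although I am extrapolating from blood and you should test this on your first samples.

Stain on arrival, since the CD45-positive fraction can shrink in culture, and avoid CD45 depletion beads. Combine CD3, CD14, CD16, CD19, CD20 and CD56 on one fluorochrome, leaving out CD56 if the tumor expresses it. Read CD45 and EpCAM separately.

From broadly gated live, nucleated singlets, bank the lineage-negative, EpCAM-positive cells as CD45-negative and CD45-positive fractions. Hold lineage-positive, EpCAM-positive events as a third fraction. It could contain tumor cells bearing CD3, CD14 or CD16, along with macrophages and doublets.

Image both new fractions before deciding what they are. If you can, compare single-cell copy-number profiles with the patient's leukocytes, expecting alterations in tumor cells and flat profiles in white cells. Use benign fluid to gauge background.

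Your count is the first two fractions plus verified cells from the third, divided by the volume processed. It will omit spheroids and EpCAM-negative cells.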